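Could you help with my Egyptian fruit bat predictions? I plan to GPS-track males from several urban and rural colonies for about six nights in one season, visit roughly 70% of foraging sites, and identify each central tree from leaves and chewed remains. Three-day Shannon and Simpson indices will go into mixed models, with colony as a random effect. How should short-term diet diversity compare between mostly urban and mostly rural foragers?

Your indices will respond to how many tree species a bat visits and how evenly it uses them. Towns pack many irrigated ornamental and fruit species into short distances, whereas rural bats often return to a few productive trees or single-species orchards. If both groups had equally varied diets, extra urban stops would mostly repeat the same species and the indices would come out similar.

Three days will miss some rarely eaten fruits, but both groups get the same window, and Shannon and especially Simpson give little weight to rare items. To erase the contrast, rural bats would need to rotate among major foods over longer periods. That could narrow a seasonal difference, but it would not make a three-day difference false, and short-term diversity is what you are asking about. Your six-night tracks will let you see whether the gap holds as nights are added.

I also considered whether identifying only the central tree at 70% of sites could distort the comparison. You would have to miss much more diversity in the countryside to create an urban advantage. If anything, one tree represents an orchard better than a mixed garden, so you are more likely to understate urban diversity slightly. Chewed remains help tie the identified trees to actual feeding.

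I would predict higher three-day Shannon and Simpson diversity in the mostly urban foragers, with Simpson expressed as 1 − D or 1/D. Your design should support that comparison, read as the diversity of food plants visited by males in that season.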